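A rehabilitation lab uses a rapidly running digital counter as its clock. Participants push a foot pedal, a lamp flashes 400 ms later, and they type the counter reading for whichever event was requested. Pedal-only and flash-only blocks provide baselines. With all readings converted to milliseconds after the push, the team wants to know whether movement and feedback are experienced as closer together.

Consider how one reading arises. The participant holds two noisy impressions, A ~ Normal(bA, vA) and O ~ Normal(400 + bO, vO), whose biases and variances come from the baselines. Always typing the requested one gives the null model.

Typing the other with probability p gives pedal readings the density (1 − p)fA + p·fO, with the two normal densities exchanged for flashes. Taking expectations moves each mean inward by p(400 + bO − bA). One slip in twenty therefore produces about 20 ms, which survives baseline subtraction.

Real integration needs its own model. Let D = O − A, V = vA + vO + 10², and L be the Normal(0, V) density at D. A causal prior c yields the posterior q = cL/[cL + (1 − c)/250]. The impressions move by +D·vA/V and −D·vO/V, either with probability q or scaled by q. Simulating 100,000 pairs approximates the likelihoods.

These processes can share means while differing in shape, so fit p and c to each participant's untrimmed readings. Compare all models by AIC, calling gaps under about 2.5 ties, and confirm by simulation that your trial count can separate them.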